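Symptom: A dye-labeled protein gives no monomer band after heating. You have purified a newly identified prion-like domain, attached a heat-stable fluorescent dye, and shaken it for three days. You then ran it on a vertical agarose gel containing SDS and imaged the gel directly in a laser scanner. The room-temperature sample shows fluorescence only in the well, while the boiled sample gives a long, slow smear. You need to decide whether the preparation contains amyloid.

Score this as evidence of heat-resistant amyloid. Requiring collapse to monomer misses amyloids that partly survive boiling. Some enter agarose only after heating, possibly because huge assemblies break into smaller polymers.

Split each preparation in 1% SDS, keep half at room temperature, and boil half for about 7 minutes. Run them side by side and count a polymer smear in either lane. Check that a labeled, heat-sensitive amyloid collapses in the same bath. Evidence for this behavior comes from one protein, so confirm yours with thioflavin T.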